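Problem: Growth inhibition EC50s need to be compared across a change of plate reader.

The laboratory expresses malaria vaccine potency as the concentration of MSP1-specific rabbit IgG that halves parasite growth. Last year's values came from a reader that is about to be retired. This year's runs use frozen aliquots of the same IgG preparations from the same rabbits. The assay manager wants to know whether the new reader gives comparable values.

Go ahead with the frozen aliquots, reading the same plates on both instruments. Fit an EC50 for each rabbit on each reader, then report the geometric mean of the paired ratios with its confidence interval. Judge that interval against your preset acceptance limits.

A freshly immunized comparator is needed when vaccines would otherwise be compared across separate cohorts, because potency per microgram can shift two- to threefold between cohorts. Here, every pair of values comes from one animal's IgG, so no cohort difference can enter. No new rabbits are required.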